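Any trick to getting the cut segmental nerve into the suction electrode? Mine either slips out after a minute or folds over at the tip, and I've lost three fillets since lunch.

Your tip is most likely too wide, since a loose fit lets the nerve both fold and slide out. Fire-polish it to an opening of roughly 10 µm, about the width of the nerve. Make several and test them on a spoiled fillet before dissecting another.

Cut the nerves close to the ventral ganglion to leave plenty of length. Fill the electrode with saline until it reaches the wire, bring the tip in line with the cut end, and apply gentle suction with a 1 ml syringe. Once a good length is inside, ease off and move the electrode slightly toward the body wall to leave some slack.

If it still misbehaves, watch how it fails:

- If it slides out as soon as you stop sucking, the opening is still too large. Polish it further, or deliberately draw in a loop from the side of the nerve. A snug loop stimulates perfectly well, so a fold is only a problem if it jams outside the opening.
- If it creeps out over a minute, suspect an air leak or pressure in the line. Check the holder gasket and tubing, and add a three-way stopcock to close once the nerve is in. With the stopcock closed, the saline level in the glass should stay still.
- If it pops out when the muscle contracts, give it more slack and pin the fillet more firmly. Lowering calcium to around 0.4 mM reduces twitching, if your experiment allows.
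- If it buckles and won't enter, the tip is too narrow or clogged, or the end is frayed. Puff out any debris and recut the nerve cleanly.

To get data today, the loop is your best bet with the electrodes you already have. A lost nerve also needn't cost you the fillet, because you can move to the other side or the next segment, usually staying within A2 to A4.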